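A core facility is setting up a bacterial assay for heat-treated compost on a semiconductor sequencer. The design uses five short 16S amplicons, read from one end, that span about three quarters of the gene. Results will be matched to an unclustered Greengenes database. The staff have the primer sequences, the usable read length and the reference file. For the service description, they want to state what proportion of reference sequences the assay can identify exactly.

The usual estimate equates the share of gene covered with the share of references identified, which ignores how crowded the database is. On any instrument, an entry is unique only when all its neighbours differ from it within the bases read.

Write each entry's observable signature as s = (r₁, …, r₅), where each r is a region's read or a failure to amplify. Equal signatures yield equal data. Hence

p = (amplified entries with an unshared signature) / (all entries).

To evaluate this, resolve duplicates and ambiguous bases, perform in silico PCR on the full database with about two mismatches per primer, strip primers, truncate to the usable read length, and tally signatures.

Adding a region can split a group, but a group of 200 split into fifty groups of four contains no unique entries. This is why even six regions covering 80% reach only about 40%, against about 20% for V4. Those values belong to one panel and may overstate this shorter design. The facility should publish its own p and report shared signatures as groups.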